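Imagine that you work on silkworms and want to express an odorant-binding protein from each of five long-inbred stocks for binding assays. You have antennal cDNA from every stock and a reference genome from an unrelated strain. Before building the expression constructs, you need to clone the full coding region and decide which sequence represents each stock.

Use two different forward primers on every stock, starting on the first day. Put one just ahead of the start codon and the other farther up the 5′ UTR, without overlap. Give each its own tube with the same 3′ UTR primer, clone whatever sizes appear, and sequence around twelve colonies per tube.

Why bother, if the first primer gives a lovely band? Because the band tells you only that something amplifies well. A homozygous insect can carry two versions of a first exon, both spliced to the rest of the gene. If their leaders differ, the scarcer message may amplify better and fill your plate. You could spend months assaying the minor protein.

So compare your two tallies. If they support one sequence and nothing else recurs except splice variants, go ahead, remembering that a very divergent copy could escape both primers. Otherwise, sequence the genomic locus well upstream and identify where each message originates before building constructs. And if you want the more abundant form, settle that by 5′ RACE from an exon they share.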